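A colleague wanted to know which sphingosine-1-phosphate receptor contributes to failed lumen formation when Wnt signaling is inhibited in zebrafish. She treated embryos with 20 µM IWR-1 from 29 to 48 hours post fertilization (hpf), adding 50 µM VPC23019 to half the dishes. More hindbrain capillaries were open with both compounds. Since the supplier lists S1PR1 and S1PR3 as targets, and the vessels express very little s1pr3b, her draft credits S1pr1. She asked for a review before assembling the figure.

The supplier's target list describes mammalian receptors, and her argument by elimination depends on it holding in fish. At 50 µM in embryo water, VPC23019 appears to block S1pr1, S1pr2, S1pr3a and S1pr5a. Brain capillaries express s1pr5a as well as s1pr1, so her experiment leaves the subtype unresolved.

The better candidate is TY52156 at 100 µM, which acts selectively on zebrafish S1pr1 despite its S1PR3 label. A negative result with JTE013 would not exclude S1pr2, since 50 µM fails to rescue that receptor's overexpression. Nor can she assume that less VPC23019 would be more selective. These assignments have thin support and no binding measurements behind them, so she should establish them in her own embryos.

1. Confirm which receptors the capillaries express.
2. Inject separate batches at the one-cell stage with s1pr1 mRNA (150–300 pg), s1pr2 (20 pg), s1pr3a (300 pg) or s1pr5a (300 pg). Adjust the amounts until each gives a reproducible, scorable defect.
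3. Expose every batch to each antagonist or vehicle from 5.5 to 24 hpf. Including receptors that a drug supposedly spares matters most, because those batches reveal a misleading label.
4. Compare the fractions of affected embryos, and choose a drug and dose that rescue only the s1pr1 batch.
5. Repeat the IWR-1 experiment with that treatment, including vehicle and antagonist-only dishes. Expect IWR-1 alone to leave roughly a quarter of capillaries perfused. Normal vessels with the antagonist alone are expected and do not indicate an inactive drug.
6. Test whether transient CRISPR knockout of s1pr1 also restores lumens, allowing for partial rescue.

Her conclusion may well survive, although any selectivity claim will cover only the receptors tested. For now, the legend should say that broad S1P receptor blockade improves lumen formation.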